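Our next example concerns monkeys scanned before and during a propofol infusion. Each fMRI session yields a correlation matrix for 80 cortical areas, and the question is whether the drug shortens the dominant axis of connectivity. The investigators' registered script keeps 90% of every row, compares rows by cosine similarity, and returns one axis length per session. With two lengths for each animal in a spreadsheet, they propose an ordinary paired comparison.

Run the paired comparison as proposed, and report the standardized effect with its confidence interval. You may remember that state differences in gradient range can go undetected with so few areas. That concern arises under the software defaults, which retain just a tenth of each row and apply the normalized angle kernel. This script retains nearly everything and uses cosine, so neither ingredient is present. Subtract each animal's baseline from its propofol value and test those differences. Should the result be null, judge it as you normally would, by which effects the interval excludes.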